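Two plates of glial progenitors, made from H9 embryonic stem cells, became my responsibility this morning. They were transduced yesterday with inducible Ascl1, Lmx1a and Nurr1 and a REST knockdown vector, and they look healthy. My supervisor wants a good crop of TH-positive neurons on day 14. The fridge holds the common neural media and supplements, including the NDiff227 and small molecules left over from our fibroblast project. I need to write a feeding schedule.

The starting cell should decide my medium. CHIR99021 helps fibroblasts but suppresses TH conversion in glial progenitors, and NDiff227 suits these cells poorly too. Borrowing the leftovers could lose me roughly nine-tenths of my TH neurons while TAU looks normal.

I will start 2 µg/mL doxycycline today and maintain it. On day 3, I will move to B27/Neurobasal with growth factors, leaving out CHIR99021, SMAD inhibitors and valproate entirely. The evidence is slim, so I will keep a few wells on the old recipe and compare TH counts on day 14.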